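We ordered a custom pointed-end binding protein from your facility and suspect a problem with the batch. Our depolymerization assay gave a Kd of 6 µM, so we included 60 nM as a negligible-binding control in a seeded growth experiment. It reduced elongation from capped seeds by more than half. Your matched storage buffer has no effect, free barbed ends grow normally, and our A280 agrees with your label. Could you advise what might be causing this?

The batch is probably fine. Blocking subunit addition and slowing subunit loss are separate activities, and some cappers block growth at a hundredth or less of the concentration needed to slow shrinkage. Your 6 µM is therefore best treated as a half-inhibitory concentration for depolymerization rather than a Kd. Your controls argue against a buffer or concentration error, and 60 nM is too little to sequester micromolar actin. We would consider these causes, in order:

1. The protein is much more potent against growth. It may obstruct incoming monomers without holding the terminal subunits in place, or prefer growing ATP or ADP-Pi ends to shrinking ADP ends, though neither mechanism is established. Titrate from 0.5 nM to 1 µM in the growth assay and use that apparent Kd for growth experiments.

2. The depolymerization setup understates protection. Uncapped barbed ends can mask it, and dilution can release bound protein. Repeat with both your barbed-end capper and our protein in the dilution buffer, mixing gently.

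3. The material differs between experiments. This mainly applies if you used different lots or differently stored aliquots.

The quickest check is to run both titrations from one fresh aliquot on the same day. If the gap persists with well-capped filaments, it points to the first cause. If aliquots disagree, please send us the lot numbers and traces so we can investigate.

For your negligible-binding control, use about one-fiftieth of the half-inhibitory concentration measured during growth, and rely on matched buffer until then.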